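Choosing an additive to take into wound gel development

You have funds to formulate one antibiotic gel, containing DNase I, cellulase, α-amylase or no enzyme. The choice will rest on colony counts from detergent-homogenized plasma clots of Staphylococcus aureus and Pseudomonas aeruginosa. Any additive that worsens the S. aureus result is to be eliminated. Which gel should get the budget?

Problem: That rule could eliminate a useful additive. All three enzymes raise S. aureus counts here, and DNase I does so even alongside antibiotics.

Likely cause: An intact clump registers once on agar, while its fragments register separately.

Action: Run each enzyme alone beside untreated, antibiotic and combination arms, counting whole clots plus shed cells. Inspect the plating suspensions microscopically. Where clumping differs, first try gentle sonication of all washed samples, confirming that it leaves single cells alive. Rank the candidates only at matched dispersal, and fund the enzyme-free gel if none then beats antibiotic alone.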